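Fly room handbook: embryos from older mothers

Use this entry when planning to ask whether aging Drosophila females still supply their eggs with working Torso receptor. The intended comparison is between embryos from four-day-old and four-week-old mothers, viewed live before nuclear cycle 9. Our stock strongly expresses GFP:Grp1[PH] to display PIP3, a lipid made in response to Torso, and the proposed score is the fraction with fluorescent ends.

1. Include torso mutant mothers, because early Drosophila embryos strongly expressing this sensor glow at both ends even without Torso.
2. Image all groups side-on with unchanged settings, so they are comparable. If mutant ends are dark, score as planned.
3. Otherwise, add a membrane marker to the mutants. Normalize to it if equally enriched, since extra membrane could explain the glow.
4. Reduce PI3K, which makes PIP3, in those mutants. Fading relative to the marker suggests authentic PIP3.
5. Drop any score that calls the mutants positive, because it cannot show working Torso.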